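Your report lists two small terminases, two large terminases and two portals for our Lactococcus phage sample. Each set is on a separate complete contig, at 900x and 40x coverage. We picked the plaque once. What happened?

You almost certainly sequenced two phages, with the 900x contig probably the one you picked. There are two likely sources for the other:

1. The host released a resident prophage, which is common in Lactococcus. An integrase on the 40x contig would support this. Replaquing on that strain won't remove it, so use a host lacking the prophage.
2. A second phage came along in the plaque. Three successive rounds of single-plaque purification should separate them.

To distinguish these, run PCR for each contig on uninfected host DNA, your lysate and about ten fresh plaques. A positive host points to a prophage. If the 40x contig is absent even from the sequenced lysate, suspect contamination during library preparation or sequencing.

Annotate the genomes separately, and keep the original stock in case you want both phages.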